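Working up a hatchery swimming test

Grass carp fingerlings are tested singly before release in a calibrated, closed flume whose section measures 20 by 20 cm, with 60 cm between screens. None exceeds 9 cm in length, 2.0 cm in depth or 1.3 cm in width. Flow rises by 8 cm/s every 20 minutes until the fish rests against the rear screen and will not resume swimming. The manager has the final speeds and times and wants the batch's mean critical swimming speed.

Begin by confirming that the apparatus let the fish perform. When a body takes up close to a tenth of a closed section, altered flow and restricted tail movement can depress critical speed by a fifth or more, and the standard correction repairs little of it. Sections are therefore best kept below a precautionary 5% blockage, and near 2% for accurate values. They should also be at least four body lengths long.

Here the largest fingerling presents π × 2.0 × 1.3 / 4, or about 2 cm², in a section of 400 cm². Blockage is 0.5%, and the screens are more than six body lengths apart. The flume is amply sized, so the records can be analysed in the normal way.

For each fish, calculate U + ΔU × t/D, where U is the last speed completed, ΔU is the increment, t is the time swum in the final step and D is the step duration. A fingerling that finishes 64 cm/s and lasts another 15 minutes scores 64 + 8 × 15/20 = 70 cm/s. No blockage adjustment is needed. Report the mean and standard deviation, together with sample size, fish lengths, temperature and step protocol.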